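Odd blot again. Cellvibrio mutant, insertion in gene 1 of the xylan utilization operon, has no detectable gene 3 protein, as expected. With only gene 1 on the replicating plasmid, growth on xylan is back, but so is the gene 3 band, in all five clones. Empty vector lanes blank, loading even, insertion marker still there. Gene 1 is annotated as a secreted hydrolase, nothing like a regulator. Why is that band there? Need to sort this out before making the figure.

My first suspect is recombination with the chromosome, which even replicating plasmids can undergo. A single crossover downstream of the insertion puts the plasmid's promoter and intact gene 1 ahead of genes 2 and 3. The marker stays, all five clones could be affected, and empty vector lacks the shared sequence to do it.

The blot alone can't prove this. Test the clones for integration by vector-to-chromosome junction PCR or Southern blot, and for repair with chromosomal primers outside the cloned region. Recovering free plasmid doesn't exclude integration.

Alternatively, gene 3 was merely uninduced. Restoring the hydrolase could release inducing breakdown products, driving gene 3 from an internal promoter or by readthrough. Grow the empty vector mutant on a non-repressing carbon source it can use, then add about 0.1 to 0.2% xylo-oligosaccharides, or xylanase-digested xylan, for a few hours. Run xylose and no-addition cultures alongside, with wild type as the positive control. A band without gene 1 supports induction. Also check that your original empty vector cells were growing, since starvation alone could blank that lane despite even loading.

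Either way, the rescue could come from downstream genes. To separate them, complement an unmarked in-frame gene 1 deletion from a distant site with minimal shared sequence, or give the insertion mutant only the downstream genes. Blot for gene 3 again.

For the figure, keep the band, add the induced mutant lane, and only call the insertion polar if that lane stays blank. Say that rescue implicates the operon, with gene 1's contribution still unresolved.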